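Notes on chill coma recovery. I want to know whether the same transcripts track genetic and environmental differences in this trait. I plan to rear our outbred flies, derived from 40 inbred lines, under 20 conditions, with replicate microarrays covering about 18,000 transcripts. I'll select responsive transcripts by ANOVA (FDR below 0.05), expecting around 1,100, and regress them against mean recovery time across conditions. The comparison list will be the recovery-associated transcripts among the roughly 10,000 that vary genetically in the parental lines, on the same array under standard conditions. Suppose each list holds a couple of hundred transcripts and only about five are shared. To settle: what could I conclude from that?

Your five shared transcripts need a chance baseline first. Overlap tests assume that both lists could have drawn on the same candidates, and yours pass through different filters. If the 1,100 responsive transcripts lay mostly outside the genetically variable set, low overlap would be automatic. However, that set covers over half the array, and both analyses use the same platform and genetic stock. Even unrelated filters would leave about 600 transcripts in common, and probably more, since well-measured transcripts tend to pass both. Roughly 110 to 200 of your environmental hits should therefore be eligible for the genetic list, so the filters come nowhere near forcing an overlap of five. With genetic hits making up 2% of their pool, chance predicts about two to four shared transcripts, and five is unremarkable.

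The other concern is that list comparisons work best with reliably detected, independent hits, whereas you have correlated transcripts regressed on only 20 condition means or 40 line means. Real associations will be missed. Still, if your eligible environmental hits all tracked genetic differences too, even 20% power would recover roughly 20 to 40. Getting only five would require very poor power or lists dominated by false positives. The latter depends on your regression thresholds, since the ANOVA's FDR does not cover that step. Weak sharing could easily be hidden, but extensive sharing of strong associations is unlikely to be.

Provided both lists hold up under their own error control, you could conclude that the transcripts most clearly tracking genetic and environmental differences in recovery are largely different, with no more overlap than chance predicts. Report this against the jointly eligible pool, and compare the two sets of slopes there to look for weaker agreement. It would not show that the mechanisms are separate, because different transcripts can mark the same pathway, and these associations need not be causal.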